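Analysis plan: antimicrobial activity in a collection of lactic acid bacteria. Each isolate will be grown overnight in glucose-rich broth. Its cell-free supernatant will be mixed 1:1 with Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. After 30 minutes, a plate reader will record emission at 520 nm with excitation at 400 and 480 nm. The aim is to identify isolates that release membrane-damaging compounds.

All supernatants will be brought to pH 6.2 with NaOH before mixing. Despite the MES, acidic broth rich in lactate can dim the sensor and remove both excitation peaks. The resulting ratio can conceal a producer or implicate an inactive isolate.

We will also excite at 440 nm. A well enters the analysis only if its fluorescence satisfies F440 < (F400 + F480)/2, confirming the trough between the peaks. This criterion applies equally to apparent negatives. Failures will be recorded as invalid, checked for pH and repeated. Dim or borderline wells will receive a full excitation scan for comparison with controls.

For accepted wells, R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin), with 10 µg/mL nisin and sterile medium as references. Values of 50% or less are hits, pending confirmation with fresh, adjusted supernatant.

Evidence for the loss of peaks is limited and its frequency is unknown, so we will first scan known producer and non-producer supernatants with the sensor, both raw and neutralized.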